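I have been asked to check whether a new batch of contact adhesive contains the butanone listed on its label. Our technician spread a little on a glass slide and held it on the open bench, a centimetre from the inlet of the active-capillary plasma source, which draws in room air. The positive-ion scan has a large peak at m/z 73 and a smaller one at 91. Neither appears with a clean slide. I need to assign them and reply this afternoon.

What these spectra show depends on which ion donates the proton, and that depends on the water in the gas. With a closed inlet and cylinder gas at a few ppm of water, I would expect m/z 29, probably N₂H⁺, to take over. It releases more than 300 kJ/mol on protonating a small ketone, so the protonated molecule could all but vanish into fragments.

This slide, though, was sampled in room air, which normally carries thousands of ppm of water. That gives me H₃O⁺ and its hydrates as gentle donors, and I can read the scan in the usual way.

Butanone has a nominal mass of 72. Adding a proton gives 73, and attaching one water molecule gives 91. Both peaks fit, and the clean slide shows that they come from the adhesive. I have no reason to change the gas supply.

I will run a butanone standard in the same position and, if it matches, report the batch as consistent with its label. Mass alone cannot exclude an isomer such as butanal.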